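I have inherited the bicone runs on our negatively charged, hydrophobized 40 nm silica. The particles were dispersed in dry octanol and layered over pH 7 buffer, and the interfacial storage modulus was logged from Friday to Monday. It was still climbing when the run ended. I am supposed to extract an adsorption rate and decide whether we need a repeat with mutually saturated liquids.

That climb could be sediment. The interface probably repels these particles, but water entering octanol can aggregate them, and the bicone registers whatever lands. Presaturating could make this worse by supplying water immediately.

Before fitting anything, I'll stand dispersions in dry, partly wet and saturated octanol, plus dry octanol over buffer, matching the cell's material, depth and run time. I'll track haze and supernatant concentration, then compare pendant drop tension with a particle-free blank. If wet samples settle and tension is unchanged, I'll report probable sedimentation and fit no adsorption rate.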